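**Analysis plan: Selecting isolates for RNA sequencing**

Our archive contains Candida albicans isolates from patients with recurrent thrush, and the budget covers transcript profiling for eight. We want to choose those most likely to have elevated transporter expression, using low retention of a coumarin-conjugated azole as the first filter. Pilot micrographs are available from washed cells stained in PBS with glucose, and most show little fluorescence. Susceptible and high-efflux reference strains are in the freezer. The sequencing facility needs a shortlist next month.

The pilot images will not be used for selection. Although buffer supports rhodamine 6G loading, coumarin azoles can leave susceptible cells unlabeled in it, even with glucose. Ranking those images could spend the sequencing budget on noise.

1. **We will collect new images from growing cells.** This is the decisive change. Overnight cultures will be diluted 1:50 in YPAD and shaken at 30 °C for two hours before probe is added directly. PBS will serve only for final washing and mounting.
2. **We will fix the dose.** Starting from 1 µM for two hours, we will adopt the lowest concentration that clearly stains the susceptible reference, since saturation would hide differences.
3. **We will fix the exposure time.** The conjugate remains an active drug and can accelerate its own uptake, probably by permeabilizing membranes. A time course, with a less potent enantiomer if obtainable, will place the endpoint before any late rise or divergence. Localization beyond two hours will use the weaker compound.
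4. **We will validate each batch.** Both references will be included. A batch will be repeated unless the susceptible reference is labeled, typically in the endoplasmic reticulum.
5. **We will rank accumulation.** Each image's score will be mean cell intensity minus mean background, averaged across independent experiments. Only confirmed C. albicans will be ranked, because species differ in baseline uptake.
6. **We will confirm efflux.** Low-scoring isolates will be starved in PBS, loaded with 10 µM rhodamine 6G, and monitored for signal loss after glucose addition.
7. **We will make the shortlist.** Up to eight isolates with both low accumulation and enhanced efflux will be submitted. Minimum inhibitory concentrations will be measured separately, as fluorescence cannot substitute for them.

Support for the medium requirement is limited, and its link to growth is inferred. Before screening, we will verify it by staining both references in PBS, PBS with 2% glucose, and YPAD.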